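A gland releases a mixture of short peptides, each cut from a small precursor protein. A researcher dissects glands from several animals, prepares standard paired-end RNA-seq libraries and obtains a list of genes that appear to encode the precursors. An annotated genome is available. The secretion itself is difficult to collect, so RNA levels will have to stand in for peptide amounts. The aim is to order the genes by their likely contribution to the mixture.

Reads can be spread very unevenly along a peptide gene, with most in a long 3′ untranslated region (UTR) and few in the coding sequence (CDS).

Let the CDS have length c and mean depth d, and the UTR have length u and mean depth e. Ignoring the 5′ UTR, whole-transcript TPM (transcripts per million) is proportional to

(c × d + u × e) / (c + u).

If e equals d, this reduces to d, the depth of peptide-coding RNA. But when the UTR is much longer and deeper, it approaches e. Despite the length correction, a barely produced peptide can then rank near the top. We therefore need to measure d directly.

1. Since d depends on correct boundaries, align to the genome with a splice-aware aligner and check each candidate's CDS against the reads.
2. To remove e, count only from the precursor's start codon to its stop codon. Split multimapping reads fractionally and group indistinguishable paralogues.
3. Many fragments only partly overlap a short CDS, so count bases, taking overlapping mates once. Then d = aligned bases within the CDS / c.
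4. To put samples on one scale, calculate CDS-based TPM = 1,000,000 × d / (sum of d over all coding genes). Rank by the replicate mean.
5. To explain disagreements, also calculate ordinary TPM and e/d. No cutoff is established, so compare similar-length transcripts in the same library. Widespread excess suggests degradation with poly(A) selection, while isolated excess suggests a gene-specific effect or an annotation or mapping error.
6. Because averages hide gaps, view coverage for the leaders and for genes that move sharply. Confirm reads over the mature peptide, and prefer the CDS rank where UTR reads explain the difference.

The derivation does not hold for 3′-tag libraries, and it ignores translation, processing and peptide stability. The imbalance is of unknown frequency and the correction is unbenchmarked, so check the secretion by mass spectrometry if possible.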